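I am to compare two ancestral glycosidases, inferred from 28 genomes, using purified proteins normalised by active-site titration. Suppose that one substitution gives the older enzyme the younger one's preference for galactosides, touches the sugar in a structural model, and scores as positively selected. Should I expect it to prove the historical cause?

Unequal amounts of active enzyme would be the usual worry, but titration covers that. What bothers me is that all my support follows from one starting inference. Checks that cannot expose a common fault will agree regardless. Milled drug powders can pass thermal, diffraction and infrared tests despite losing much of the drug, probably to impact heat and shear, because none establishes that it is intact.

Here, nothing independently establishes the date. With 28 genomes, several later gains could look like one early substitution, and a potent residue would still pass my tests. I can expect sufficiency, but I could credit a change that never happened on this branch.

I'll add all usable homologs, particularly early-branching descendants, rebuild both ancestors and retest the revised candidates. If early branches lack the residue while separate nested clades carry it, I'll suspect convergence. Meanwhile I'll write "sufficient in this background, timing dependent on sampling".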